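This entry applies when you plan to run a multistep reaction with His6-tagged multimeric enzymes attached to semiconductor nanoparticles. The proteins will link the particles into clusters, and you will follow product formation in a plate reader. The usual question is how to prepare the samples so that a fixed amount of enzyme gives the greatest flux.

1. Simulate the cascade using on-particle kinetic constants to select enzyme ratios, because this can nearly double output.
2. Titrate particles against fixed enzyme. More quantum dots can raise product roughly eightfold between 0.63 and 25 nM at 60 nM enzyme. Begin nanoplatelets near 1.25 nM, as a surplus reduces flux.
3. Place all nanoplatelets in buffer at the outset. Divide quantum dots equally, one portion before each enzyme, for additional flux.
4. Introduce enzymes in pathway order, gently and 10 minutes apart. Premixing is quicker but gives less flux, and reversing the order gives less again.
5. Incubate all samples equally, for at least 3 hours in darkness at 4 °C, so they are comparable. Add substrate and cofactors, and avoid strong shaking, which slows the cascade.
6. Verify the gain, since labs' results differ. It is known for seven E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets, and the portioning benefit for 4 nm dots. Compare matched, independent triplicates of forward, reverse, premixed and portioned assemblies with a particle-free control.
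7. Retain pathway order unless its advantage over premixing falls within preparation-to-preparation variation.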